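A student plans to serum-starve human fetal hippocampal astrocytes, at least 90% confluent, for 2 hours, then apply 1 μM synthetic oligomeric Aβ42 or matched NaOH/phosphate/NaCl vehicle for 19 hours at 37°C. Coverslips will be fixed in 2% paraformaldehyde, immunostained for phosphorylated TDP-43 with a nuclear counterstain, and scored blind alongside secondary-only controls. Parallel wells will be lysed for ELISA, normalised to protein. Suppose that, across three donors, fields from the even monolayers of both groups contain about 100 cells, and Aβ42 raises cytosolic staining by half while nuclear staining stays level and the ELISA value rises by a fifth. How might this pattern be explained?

The two measurements can first be checked against each other. If the nuclear pool is unchanged and the cytosolic pool rises by half, the total rises by a fifth when the cytosol initially holds about 40% of the signal. That is plausible for broad, flat astrocytes, where faint staining covers a large area.

One concern is that Aβ42 injures cells, causing TDP-43 to leak from nuclei or leaving an unrepresentative set of survivors. To explain a 50% rise, injury would need to be widespread or produce a conspicuous minority of very bright cells. Both groups retain even monolayers of about 100 cells per field, which argues against substantial loss. Simple leakage should also deplete nuclear staining and would not increase the total. Sublethal stress remains possible, but that would be part of the response being studied.

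The comparison also assumes that cell geometry and background cancel between groups. Aβ42 could make astrocytes retract, concentrating the same antigen into a smaller area, or its deposits could trap primary antibody, which secondary-only controls would miss. However, retraction alone would require roughly a one-third loss of area, which should be evident in the monolayer, and neither imaging effect readily explains the ELISA rise. Adherent peptide could affect protein normalisation, but 1 μM is only about 4.5 μg/mL, most is removed with the medium, and any remainder would slightly lower the normalised value. The vehicle, starvation and fixation are shared.

The likeliest explanation is therefore a real, modest increase in phosphorylated TDP-43 that accumulates mainly in the cytosol, with the unchanged nuclear pool diluting the effect in whole-cell lysate. Increased phosphorylation, slower dephosphorylation or clearance, or export with nuclear replenishment could each produce it. The pattern does not establish nuclear depletion or aggregation, and measuring total TDP-43 in each compartment would help distinguish more protein from a greater phosphorylated fraction.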